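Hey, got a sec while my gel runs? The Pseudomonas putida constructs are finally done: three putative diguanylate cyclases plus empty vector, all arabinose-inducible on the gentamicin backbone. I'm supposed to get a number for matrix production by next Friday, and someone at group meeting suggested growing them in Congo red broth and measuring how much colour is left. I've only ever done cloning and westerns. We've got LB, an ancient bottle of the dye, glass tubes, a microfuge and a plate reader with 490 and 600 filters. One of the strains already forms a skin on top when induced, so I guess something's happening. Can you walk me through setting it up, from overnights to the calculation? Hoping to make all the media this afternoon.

This afternoon, make LB, 20% L-arabinose and 4 mg/mL Congo red in water, filter sterilising both stocks. Old dye is usually fine if it dissolves. Start three overnights per strain from separate colonies, with your usual gentamicin. Keep gentamicin out of all assay media, controls included, because it can precipitate Congo red, which then pellets and looks like binding.

Tomorrow, wash the cells in plain LB and dilute to OD600 0.05 in glass tubes containing 3 mL LB and 40 µg/mL dye, with and without 0.2% arabinose. Use master mixes, and include cell-free tubes of each, plus dye-free cultures for growth. Shake at 30 °C for 24 hours.

Vortex, spin 1 mL at full speed for ten minutes, and immediately read 200 µL of clear supernatant at 490 nm. Stray cells inflate the reading, so respin anything hazy. Blank samples against their dye-free supernatants and cell-free controls against plain LB, and check linearity with 0 to 40 µg/mL standards.

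Percent bound is 100 × (1 − sample/cell-free control). Divide by the matching dye-free culture's OD600, then compare with induced empty vector. Your skin former may clump too much for OD, in which case normalise all strains to total protein from the whole dye-free culture, skin included, washed and lysed for your usual western protein assay.

Run a pilot first, leaving time to repeat. Check that cell-free tubes give no red pellet, and plate dispersed endpoint cultures with and without gentamicin, shortening the incubation if many cells have lost the plasmid. If nearly all the colour disappears, double the dye. If differences are small, try 1% arabinose or 48 hours.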